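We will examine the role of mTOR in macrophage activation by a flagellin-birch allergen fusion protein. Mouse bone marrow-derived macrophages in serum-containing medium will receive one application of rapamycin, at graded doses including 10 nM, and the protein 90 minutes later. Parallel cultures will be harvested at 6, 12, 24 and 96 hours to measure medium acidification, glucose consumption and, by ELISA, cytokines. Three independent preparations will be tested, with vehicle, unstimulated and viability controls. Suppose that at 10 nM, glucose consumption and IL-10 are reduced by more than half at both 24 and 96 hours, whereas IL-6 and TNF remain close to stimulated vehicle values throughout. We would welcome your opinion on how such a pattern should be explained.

Rapamycin treatment was characterised largely in yeast and proliferating lymphocytes, and relies on FKBP12 and a sensitive mTORC1. Macrophages have both, and 10 nM is ordinarily effective within 90 minutes.

A single application could decay over four days and let signalling recover. However, rapamycin is retained in cells through tight FKBP12 binding, and suppression still exceeds half at 96 hours. Cumulative readouts could conceal some late recovery, but this would not explain why IL-6 and TNF are already spared at 6 to 24 hours, when much of their production occurs.

Fewer cells could also lower glucose use and IL-10. Yet a loss sufficient to halve both by 24 hours is unlikely in these slowly dividing cultures, and should also affect IL-6, TNF or the viability controls.

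The pattern is best explained by selective dependence on rapamycin-sensitive mTOR signalling, most likely mTORC1. It supports much of the glucose consumption and IL-10 production in stimulated macrophages, whereas IL-6 and TNF output is largely independent of it, plausibly being driven by NF-κB and MAP kinases. Whether reduced glycolysis causes the fall in IL-10 or merely accompanies it remains open.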